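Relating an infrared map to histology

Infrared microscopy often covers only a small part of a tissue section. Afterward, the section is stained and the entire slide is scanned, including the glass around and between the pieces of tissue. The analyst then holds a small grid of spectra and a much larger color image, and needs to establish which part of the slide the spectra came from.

Most people first cluster both images and seek the position with the highest mutual information (MI). Yet MI is blind to what labels mean: a tissue cluster that falls consistently on glass counts as agreement. Because the true match is often weak, windows mixing glass and tissue can beat it, even when background is a separate class.

The remedy is to penalize tissue–background pairings softly while leaving tissue correspondences free. Identify spectral background by thresholding integrated absorbance before scattering correction. Identify stain background as near-white pixels after subtracting the glass color in optical density space. At a common pixel size, divide the foreground by k-means into eight spectral and ten stain clusters. Then maximize restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

MI is calculated over all labels, while m and b are the fractions of pixels that are background in exactly one image and in both, respectively. Use one logarithm base, begin with α = 0.25, and omit the final term when b = 0. Accept a position when internal structures align, m is small, and other α values and cluster counts agree.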